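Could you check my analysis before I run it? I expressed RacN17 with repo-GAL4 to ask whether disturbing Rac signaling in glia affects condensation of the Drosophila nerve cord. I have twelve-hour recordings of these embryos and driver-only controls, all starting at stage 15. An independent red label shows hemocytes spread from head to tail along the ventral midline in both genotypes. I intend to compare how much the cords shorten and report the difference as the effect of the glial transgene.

Calculate (starting length − final length)/starting length for every cord over the same age window, and compare the genotypes as you propose. RacN17 gives a misleading measure of hemocyte dependence when it holds hemocytes in the head, where their collagen IV piles up and appears to harm condensation beyond what their absence would. Your driver acts in glia, and your red label shows that hemocytes have dispersed normally, so that concern does not apply. You need no additional hemocyte-free cross to report the effect of glial RacN17.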